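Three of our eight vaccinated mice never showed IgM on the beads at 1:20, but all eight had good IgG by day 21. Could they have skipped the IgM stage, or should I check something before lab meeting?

It's much more likely that you missed the IgM than that they skipped it. Responding B cells start out with IgM, but switching can happen early, and the serum IgM peak may be small and brief, especially with an adjuvanted protein. The good IgG shows that all eight responded.

I'd check these, in this order:

- Check whether the serum was heat-inactivated. At 1:20, active complement may coat bead-bound antibodies and block the detector, hiding weak IgM while strong signals stay positive. Heat an aliquot once at 56°C for 30 minutes before diluting. This doesn't help in every assay, so compare it with an unheated aliquot.
- Look at the bleed dates. IgM usually peaks around days 5 to 10 and may be near baseline by day 14 to 21. If you have no bleed in that window, the data can't answer the question, and the next cohort needs days 0, 4, 7 and 10.
- Compare each mouse's raw signal with its own prebleed. Natural IgM gives high, variable background at 1:20, so a real rise can sit below a group cutoff. Subtract the signal on control beads if you have them.
- Try dilution, since high-affinity IgG can also outcompete IgM for antigen. Rerun the three alongside two positive mice and their prebleeds at 1:20, 1:100, 1:500 and 1:2,500. A signal that rises on dilution shows interference, but a flat series doesn't exclude it, because weak IgM may be diluted away first.
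- Check whether those three samples had low bead counts, ran on a different plate or were thawed more often, since IgM tolerates that poorly. The five positives suggest the detector works, provided it's µ-chain specific and isn't picking up IgG.

If you have time for just one experiment, do the dilution series, heated and unheated, on the bleed nearest day 7 and the prebleeds. Use whichever treatment and dilution best separates them for all eight, resetting the cutoff with identically treated negatives, since heating can raise background. If both series stay flat, remove IgG from an aliquot with protein G and retest, treating a positive serum alongside it. If that's negative too, they probably made too little IgM to detect on those days, which is unremarkable.

At lab meeting, I'd show the individual time courses and say, "All eight made IgG, and IgM was detectable in five at the times and under the conditions tested."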